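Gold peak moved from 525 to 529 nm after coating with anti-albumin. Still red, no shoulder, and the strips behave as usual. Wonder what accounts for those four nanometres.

Those four nanometres are almost certainly the antibody layer itself. The plasmon peak depends on the refractive index immediately around the gold, and protein (roughly 1.45 to 1.5) has a higher index than the water it displaces (1.33). A coat of IgG typically moves the peak 2 to 6 nm to the red, so yours is just what a successful conjugation looks like. If you blocked with a protein, that may contribute a little too.

Aggregation would broaden the peak, raise the absorbance at 600 to 700 nm and eventually turn the suspension purple. With a red colour, no shoulder and normal strips, there is nothing to fix, and I'd carry on using it.

The shift won't tell you how much antibody is bound or how much is active, so strip performance remains the better measure of that. It does make a handy reference for future batches, and three things are worth recording while you have a good one:

1. Save the spectrum from 400 to 750 nm, blanked against the storage buffer. Overlay it on the bare gold with both normalised to peak height, and you should see much the same shape, moved slightly to the right.
2. Note the absorbance at 650 nm divided by that at the peak. A rise in this ratio during storage often reveals clumping before you can see it.
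3. Keep a dated photograph or reader value for a blank and a mid-range albumin standard, run with a known volume and OD of conjugate.

A nanometre either way between preparations is usually just measurement variation, since the peak is broad. I'd only investigate if it kept creeping upwards or grew a tail, in which case coupling pH, antibody loading and overly hard centrifugation are the first things to check. Meanwhile, store the conjugate at 4 °C and don't freeze it.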